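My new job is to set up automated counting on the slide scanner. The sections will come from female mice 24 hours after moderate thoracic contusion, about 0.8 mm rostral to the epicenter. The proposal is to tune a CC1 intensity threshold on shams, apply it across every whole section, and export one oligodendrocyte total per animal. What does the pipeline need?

A threshold tuned on shams will look fine and then count neurons, because at this time and distance injured grey matter neurons give a CC1 signal too. Automation won't change that, so I need separate grey and white matter masks. White matter can be counted on CC1, with a no-primary control from injured cord. In grey matter I'll also require a SOX10-positive nucleus, using a non-mouse antibody, which I expect to reject neurons but have yet to verify. Without that confirmation, I'll export injured grey matter objects as unresolved, possibly neuronal, and give oligodendrocyte totals for white matter only.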